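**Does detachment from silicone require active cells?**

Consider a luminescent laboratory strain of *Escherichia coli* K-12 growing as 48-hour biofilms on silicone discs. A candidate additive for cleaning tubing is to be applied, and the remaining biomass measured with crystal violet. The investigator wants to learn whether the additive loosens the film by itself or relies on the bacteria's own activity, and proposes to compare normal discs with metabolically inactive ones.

Find the arresting dose of sodium azide on the biofilm itself, and maintain it throughout treatment. Borrowing a preservative concentration of 0.02–0.2% risks leaving the cells active, so that an additive which depends on them appears not to.

The gap can be large. A 24-hour *Salmonella* Typhimurium biofilm in a microplate needs about 6% (w/v) for 2 hours to lose its luminescence fully. That exposure preserves biomass and reversibly blocks dispersal by the compounds JG-1 and M4, most likely by halting respiration. The figure cannot be assumed for another species, surface or age, so proceed as follows.

1. Expose discs to 0.5–10% azide, alongside discs in azide-free medium. Concentrated azide is highly toxic and must be kept from acids and drains.
2. Read luminescence, a proxy for metabolism, every 15 minutes. Select the lowest concentration and shortest time giving full suppression, and pretreat fresh discs accordingly.
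3. Keep half of these in azide and move half to azide-free medium. Within each half, apply additive or vehicle.
4. At 2 and 4 hours, rinse and stain. Divide each treated value by its matched vehicle value, and check that azide alone has removed no biomass. Dispersal after removal demonstrates a reversible block, although recovery may be incomplete.
5. Repeat the light and biomass measurements with equimolar sodium chloride, calculated as 0.9 times the azide percentage. At 6%, azide supplies about 0.92 M sodium salt, which could have a share in both effects.
6. Make viable counts to check survival.

Darkness at a dose below 6% is not known to guarantee blocked dispersal. Accept such a dose only if it also reversibly blocks a compound known to require active cells.

If sodium chloride reproduces the effects of azide, repeat the work with a low-salt means of arrest. If salt is inert and the additive works only after azide removal, conclude that it probably requires active bacteria.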